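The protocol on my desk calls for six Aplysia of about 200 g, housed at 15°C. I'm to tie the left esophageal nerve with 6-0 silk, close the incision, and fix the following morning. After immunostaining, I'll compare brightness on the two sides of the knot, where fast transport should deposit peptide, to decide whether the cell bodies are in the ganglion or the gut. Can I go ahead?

I notice that the only sampling time rests on how quickly things could happen at best. Whenever the real response is slower than the one used for planning, a working experiment gets written off. Fly brains are like this: potassium chloride induces their activity genes later than light-driven firing does, for unknown reasons, so the usual one-hour harvest makes it look feeble.

My borrowed clock is the transport rate. By morning I could well have six evenly stained nerves, and I'd probably blame my surgery.

In this nerve at this temperature, staining doesn't change in a day and isn't dependable at two. It takes three, and what shows is a loss on the side separated from the cell bodies, probably as the axons degenerate. The evidence covers just one peptide, but I clearly can't count on a pileup. Comparing only across the knot won't tell me whether one side gained or the other lost, either.

So the protocol needs changing. I'll fix at 72 hours, holding two animals longer in case our peptide is slower. I'll leave both nerves on the ganglion and compare each left segment with the untied right nerve. Fading on the ganglion side will indicate mostly gut cell bodies, and fading on the gut side central ones.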